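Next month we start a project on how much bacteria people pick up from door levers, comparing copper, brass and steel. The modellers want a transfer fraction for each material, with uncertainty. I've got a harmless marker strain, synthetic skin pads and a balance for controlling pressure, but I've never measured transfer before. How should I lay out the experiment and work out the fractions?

Use one standardised contact per coupon, recover bacteria from both pad and coupon by the same method, and calculate the fraction as pad CFU divided by the sum of pad and coupon CFU. Dividing by the original inoculum would confuse poor transfer with killing on copper and brass.

Start with flat coupons of matching finish. Spread about a million CFU in 10 µL over a marked square centimetre, smaller than the pad, and leave until just dry, at a fixed time and recorded humidity. Press the pad on for 5 seconds at about 10 kPa, which is 400 g on the balance for a 4 cm² pad. Immediately put pad and coupon into separate tubes of 10 mL Dey-Engley neutralizer, vortex for a minute and plate. Dry copper can kill within minutes, so pilot this first, shortening the wait or raising the inoculum if counts are too low.

Measure recovery from each metal and the pads using known inocula, and divide each count by its recovery efficiency. Check that the neutralizer works and that the pads aren't themselves antibacterial. Include uninoculated blanks, plus untouched coupons harvested at the moment of contact. Pad plus coupon should roughly equal those untouched counts, and a consistent shortfall suggests a recovery problem.

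Those checks can miss copper-injured cells, which may die during vortexing yet grow if pressed straight onto agar. In the pilot, compare contact plates with elution on twin coupons of each metal, at an inoculum low enough to count. If the gap is larger on copper or brass than on steel, give it to the modellers as a separate uncertainty, since it's unknown which method better reflects pickup by hands. Never mix the two kinds of count in one fraction.

A reasonable starting size is six contacts per metal on each of five days, with a fresh culture daily and the order randomised. Analyse the logit of the fractions with material as a fixed effect and day as a random effect, then back-transform. Give the modellers each estimate, its 95% confidence interval and the spread between individual touches, along with raw counts and recovery uncertainty. Treat zero counts as below detection rather than discarding them.

Report survival over time separately, since pickup depends on both survival and transfer. Ask the modellers now whether they also need wet contacts or hand-to-lever transfer, and finish with a few gripping trials on real levers, because friction usually increases transfer.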